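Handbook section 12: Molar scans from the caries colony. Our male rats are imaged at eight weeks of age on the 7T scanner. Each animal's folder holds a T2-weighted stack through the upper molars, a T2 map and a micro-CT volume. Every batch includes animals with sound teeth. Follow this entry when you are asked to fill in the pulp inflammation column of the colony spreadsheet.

1. Study the sound teeth first. Almost all have bright horns without inflammation, so brightness under a lesion cannot simply be called edema.
2. Record micro-CT depth as middle-third dentin, inner-third dentin or exposure. This keeps staging independent of MRI.
3. Enter "indistinguishable from normal" for horn-only brightness. Early pulpitis looks the same and requires histology.
4. Enter "suspected spreading" when adjacent slices show brightness reaching further into the coronal pulp than in controls. Extent grows as inflammation advances, while the peak does not detectably rise.
5. Enter "suspected severe" for a dark zone around an exposure. Inflammatory cells accumulate there, so never record it as recovery.
6. Divide maximum pulp intensity directly beneath the lesion by maximum deep masseter intensity in that slice. Maxima resist stray dentin, and a small region keeps bright pulp from hiding darkness. Check the T2 maps, because unstable muscle would distort the ratio.
7. Verify your calls against reserved sound teeth and CD43 and CD68 sections, because these categories rest on limited evidence.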